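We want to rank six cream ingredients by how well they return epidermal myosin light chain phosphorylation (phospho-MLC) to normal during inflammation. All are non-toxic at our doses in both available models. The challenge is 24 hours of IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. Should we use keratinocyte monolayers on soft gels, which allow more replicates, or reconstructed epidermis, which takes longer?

Toxicity masquerading as activity is the usual fear in a screen, but your doses already exclude it.

What matters more is that you will score a return to normal in a substitute for the tissue. If the substitute houses the signal in different structures, the challenge may displace it the opposite way, and the definition of a hit is then inverted.

Your monolayer cells pull on matrix contacts, which grow during inflammation, while cells higher in the epidermis depend on junctions, which deteriorate. That is a plausible, unconfirmed account of why the two diverge. On gels you would reward ingredients that lower phospho-MLC, and could reject one that restores it in skin.

Choose reconstructed epidermis. Your cytokines push phospho-MLC up in monolayers, even at 0.5 kPa, but down in stratified tissue within a day. Both models show junction damage and nuclear YAP, so agreement on those would not validate the faster screen.

Run independent pilot cultures with and without cytokines to size the decrease, as there is no established fold change. Then stain phospho-Ser19 and phospho-Thr18/Ser19 MLC, and rank ingredients by recovery of background-subtracted intensity towards unchallenged tissue, together with continuous outlines in the upper living layers. Score E-cadherin and YAP separately, because an ingredient could improve them without restoring phospho-MLC.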